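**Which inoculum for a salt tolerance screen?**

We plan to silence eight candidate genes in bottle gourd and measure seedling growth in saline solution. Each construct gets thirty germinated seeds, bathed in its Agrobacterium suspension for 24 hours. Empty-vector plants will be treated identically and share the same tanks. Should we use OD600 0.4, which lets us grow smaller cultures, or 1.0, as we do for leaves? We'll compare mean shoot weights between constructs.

**Best answer**

Many would worry that the vector itself affects growth, but your identically treated controls allow for that. The real choice is between moderate and heavy forcing of a biological step, and heavy forcing often loses because it disrupts the process it should promote. Yeast gene arrays behave this way: cutting one DNA strand efficiently at both ends can add fewer repeats than weakening one cut, possibly because repair is overwhelmed.

For you, the forcing is bacterial density. Overdo it and each group will consist mostly of unsilenced plants, pulling its mean towards the control and hiding real tolerance genes.

Use 0.4. With bottle gourd seeds soaked this long, it silences most seedlings, whereas 1.0 silences about a quarter. That rests on limited evidence, and the explanation is still open. Adjust every construct and control to 0.4 in MES, magnesium chloride and acetosyringone buffer, soak for one day, and leave out vacuum and surfactant. Confirm knockdown by RT-qPCR before calling any gene a negative.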